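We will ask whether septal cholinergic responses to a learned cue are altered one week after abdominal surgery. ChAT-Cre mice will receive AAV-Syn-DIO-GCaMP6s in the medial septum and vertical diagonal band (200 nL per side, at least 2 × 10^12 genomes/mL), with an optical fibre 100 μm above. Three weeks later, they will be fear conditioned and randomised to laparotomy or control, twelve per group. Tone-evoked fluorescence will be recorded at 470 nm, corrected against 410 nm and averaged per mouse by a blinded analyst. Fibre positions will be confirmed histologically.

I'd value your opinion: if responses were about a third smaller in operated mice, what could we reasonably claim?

Let's start with whose light we are collecting. Could it come from non-cholinergic cells, or from too few cholinergic ones? The DIO construct needs Cre, and ChAT-Cre targeting is normally highly selective in this region. Leak would have to supply a substantial share of the response to explain a one-third fall, which is unlikely at an ordinary dose like this. Incomplete labelling still samples cholinergic cells, and injection precedes randomisation, so coverage should be similar between groups. ChAT staining of our placement sections can document this.

Could movement or blood flow produce the difference? The 410 nm reference removes much of the motion artefact. Haemodynamic correction is less complete, but the residue would need to be both large relative to GCaMP6s responses and different between groups, which is unlikely.

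We could reasonably claim that the laparotomy procedure, including any anaesthesia the controls did not share, reduces the population calcium response of medial septal and diagonal band cholinergic neurons to a learned tone by about a third at one week. Since conditioning came before randomisation, unequal initial learning is not a plausible explanation. We would not yet have shown an equal fall in acetylcholine release, or that the smaller response causes a memory deficit.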